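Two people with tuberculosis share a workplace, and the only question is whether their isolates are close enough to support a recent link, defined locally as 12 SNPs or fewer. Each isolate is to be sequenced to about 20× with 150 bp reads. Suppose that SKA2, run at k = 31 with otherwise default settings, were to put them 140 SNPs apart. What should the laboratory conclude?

A read of length L holds L−k+1 k-mers, so mean k-mer coverage is at most depth × (L−k+1)/L, here 16 before quality filtering. Real k-mers seen under five times are discarded, taking most SNPs with them at this depth. Hence, with false calls rare, true distance ≈ observed distance + missed SNPs.

An apparently close pair would therefore need `ska cov` and a lower `--min-count`. But recovered SNPs only add distance, and 140 already far exceeds 12. Accept the default run and rule out the link.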